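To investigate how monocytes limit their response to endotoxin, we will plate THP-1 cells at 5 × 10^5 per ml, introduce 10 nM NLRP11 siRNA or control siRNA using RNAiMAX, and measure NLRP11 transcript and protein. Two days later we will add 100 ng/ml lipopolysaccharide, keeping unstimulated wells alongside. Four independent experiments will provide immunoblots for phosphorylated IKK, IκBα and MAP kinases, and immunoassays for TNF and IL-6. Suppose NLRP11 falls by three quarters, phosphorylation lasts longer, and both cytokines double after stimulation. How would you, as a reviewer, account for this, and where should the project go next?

Prolonged phosphorylation in both the IKK and MAP kinase branches, together with higher cytokine output, suggests the loss of a brake at or above their shared TRAF6–TAK1 step.

I would consider whether transfection itself primed the cells. At 10 nM, with a matched control siRNA and unstimulated wells, that is unlikely to explain a doubling, provided baselines stay quiet. Sequence-specific silencing of another regulator is harder to exclude, because the control duplex has a different seed. The low dose reduces that risk, and confirmed protein depletion with a coherent signalling phenotype makes NLRP11 the more economical explanation, although one sequence cannot prove it.

My reading would be that NLRP11 restrains LPS signalling in THP-1 cells and helps terminate the response. Secure the attribution with a second, non-overlapping siRNA or an siRNA-resistant rescue, then pursue the mechanism. Follow TRAF6 abundance, ubiquitination and association with NLRP11 after LPS, and compare TLR2 agonists, IL-1β and TNF to locate the affected step. Then extend the finding to primary human monocytes and ask whether it contributes to endotoxin tolerance. Mice lack NLRP11, so human cells are the appropriate system.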